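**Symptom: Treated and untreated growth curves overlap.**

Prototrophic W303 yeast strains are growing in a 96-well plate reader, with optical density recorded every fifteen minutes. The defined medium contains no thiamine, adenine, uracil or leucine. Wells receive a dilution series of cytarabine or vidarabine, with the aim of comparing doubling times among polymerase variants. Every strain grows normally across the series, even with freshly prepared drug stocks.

**Remedy:** Express human adenosine kinase (ADK) together with human deoxycytidine kinase (DCK), and stay with this medium. The curves overlap mainly because the drugs seldom receive their first phosphate inside the cell. Native import is sufficient under these conditions. Installing the hENT1 transporter with DCK alone would address entry unnecessarily while risking poor vidarabine activation.

**Procedure:** Insert a single cassette at LEU2, driving ADK from the TEF1 promoter and DCK from the ADH1 promoter. Confirm that transformants remain prototrophic and show comparable amounts of both proteins on a blot. Load each plate with the modified parent, a modified Pol δ proofreading mutant and an unmodified strain. Centre the first dilution series on 10–20 μM, then select a concentration that slows the mutant while sparing the parent. Doses suited to agar may need adjusting in liquid. Gemcitabine wells should show similar inhibition of those two modified strains.

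**If the problem persists:** Add hENT1 once kinase expression is verified. Recheck sensitivity before moving to rich broth, another analogue or another strain background.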